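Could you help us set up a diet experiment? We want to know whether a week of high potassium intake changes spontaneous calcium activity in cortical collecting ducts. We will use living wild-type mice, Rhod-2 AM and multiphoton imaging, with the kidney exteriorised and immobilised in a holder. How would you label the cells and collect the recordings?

Breathing motion is most people's first concern, but your holder deals with that. What remains is getting a probe past intervening material, since anything that stops it will make an active process seem absent. Cell biologists can miss lipid transfer when they separate donors from recipients with a fine filter, possibly because it retains the carriers. For you, kidney tissue could be the filter, and both diet groups would then look equally silent.

Avoid the convenient injection under the capsule. It lights up proximal tubules but scarcely labels collecting ducts, and sulfinpyrazone does not fix this, which makes poor access the probable cause.

Find distal segments by their late filling after an intravenous green tracer. Micropuncture one, or the interstitium next to it, and slowly infuse about 10 µM dye as a starting dose. After half an hour, select ducts with labelled cytoplasm and persisting flow, and record at about 1 Hz. Roughly threefold peaks occur without treatment, so their presence alone is no diet effect. Compare their frequency with that in mice on normal chow.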